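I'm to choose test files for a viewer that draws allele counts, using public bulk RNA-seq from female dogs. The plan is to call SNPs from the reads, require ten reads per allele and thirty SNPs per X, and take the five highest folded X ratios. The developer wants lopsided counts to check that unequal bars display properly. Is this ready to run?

Sparse coverage would be the usual objection, but the read and SNP minimums take care of that. I'm more struck by selecting the extremes of a score, since that also collects cases boosted by something unintended. Lung cultures that seem slowest at transporting particles, for instance, possibly just have deeper liquid on top.

My top five could well include dogs whose autosomes are imbalanced too. If I meant to claim skewed X-inactivation, I'd have to fit two size-matched autosomes identically and reject samples with either at 0.60 or more.

But that error only arises when a read ratio gets translated into a fraction of cells, and nobody will do that here. The viewer needs unequal counts, and these files will have them whatever their origin. I'll run the plan as written and hand over the top five.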